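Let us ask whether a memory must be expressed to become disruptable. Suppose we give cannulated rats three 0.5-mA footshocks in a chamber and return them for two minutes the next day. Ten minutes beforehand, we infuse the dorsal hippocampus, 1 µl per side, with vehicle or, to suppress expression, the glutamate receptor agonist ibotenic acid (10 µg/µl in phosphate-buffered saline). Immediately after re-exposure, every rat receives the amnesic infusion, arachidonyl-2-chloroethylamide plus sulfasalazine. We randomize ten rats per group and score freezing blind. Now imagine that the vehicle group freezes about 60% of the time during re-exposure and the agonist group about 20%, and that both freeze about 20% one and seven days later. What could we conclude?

The tempting argument is that we suppressed expression, still obtained amnesia, and so showed that expression is unnecessary. Let's check what we infused, though. Ibotenic acid at 10 µg/µl is about 60 mM, a standard concentration for making permanent excitotoxic lesions, and 1 µl per side should destroy a substantial part of the dorsal hippocampus. At ten minutes, we would have intense abnormal excitation, followed by neuronal death over hours to days.

Now let's predict the outcome if the amnesic infusion did nothing in those rats. Losing dorsal hippocampus a day after conditioning would itself impair contextual fear, giving low freezing during re-exposure and at both later tests. That is our whole result. The vehicle group's fall from 60% to 20% fits disrupted reconsolidation, although without a group spared the amnesic drugs we haven't isolated that either.

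We therefore cannot conclude whether expression is needed, because the agonist group most likely has a lesion, which neuronal staining should reveal. We should instead suppress expression reversibly, for example with an AMPA receptor antagonist, and cross that with amnesic infusion or vehicle. Rats given the suppressor alone must recover normal freezing the next day before lasting loss in the combined group can answer our question.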